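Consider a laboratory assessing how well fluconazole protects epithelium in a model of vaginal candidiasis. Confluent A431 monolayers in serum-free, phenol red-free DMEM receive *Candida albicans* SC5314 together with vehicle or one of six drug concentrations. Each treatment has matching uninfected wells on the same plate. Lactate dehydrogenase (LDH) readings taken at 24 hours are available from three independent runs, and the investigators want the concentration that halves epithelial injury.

Such readings arise when hyphae and their toxin, candidalysin, injure epithelial membranes and allow cytoplasmic LDH to escape. The assay therefore requires a medium in which the untreated fungus filaments. Most clinical vaginal isolates do so poorly in serum-free DMEM and should be compared in RPMI-1640. This experiment, however, uses only SC5314, a strongly filamentous reference strain that damages cells reproducibly in DMEM. The medium is suitable, and the ordinary analysis applies.

First, confirm that infected vehicle wells clearly exceed background and that the drug alone does not raise LDH. Then calculate, for each concentration:

Remaining damage (%) = 100 × (infected with drug − uninfected with drug)/(infected with vehicle − uninfected with vehicle).

Plot these values against the logarithm of concentration, fit a dose-response curve to each run, and read off where it crosses 50%. The tested concentrations should bracket that point. Report the estimate with its variation between runs, stating that it describes protection against this strain under these culture conditions.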